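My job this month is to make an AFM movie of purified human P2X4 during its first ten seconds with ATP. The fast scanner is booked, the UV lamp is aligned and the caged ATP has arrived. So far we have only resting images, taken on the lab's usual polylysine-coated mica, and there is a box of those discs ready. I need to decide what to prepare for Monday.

I'll save those discs for still pictures. Polylysine appears to blunt this receptor's response, so ten seconds could show nothing. I need a weak hold, which means treating bare, freshly cleaved mica with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes. After rinsing into imaging buffer and adsorbing protein, I'll photolyze 200 µM caged ATP mid-scan. Receptors will slide around, so I'll locate, align and average about ten at each time point. The cause of the slowing is unsettled, and I'll check responsiveness against receptors in a supported bilayer.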